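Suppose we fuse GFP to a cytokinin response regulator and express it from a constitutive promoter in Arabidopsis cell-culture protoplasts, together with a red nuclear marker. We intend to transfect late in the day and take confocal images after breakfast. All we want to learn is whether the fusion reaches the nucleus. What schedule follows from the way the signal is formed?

The usual approach is to let expression build overnight, and its flaw appears when the measurement is cytokinin induction of a luciferase reporter. In these protoplasts, that reporter grows brighter but loses most of its response relative to background.

To see whether this matters here, write down what each experiment measures. Let B be the light from mock wells and H the extra light caused by hormone. Fold induction is (B + H)/B, or 1 + H/B. An overnight rest shrinks H/B, pushing the result towards 1. Such an assay therefore needs luciferin at 6 hours and hormone an hour later.

For localization, let N and C be the background-corrected GFP intensities in the nucleus and cytoplasm of one cell. Assuming that fluorescence is proportional to the local concentration of fusion protein, N/C measures nuclear enrichment. This compares two places at one moment, and H/B appears nowhere in it.

The answer therefore does not depend on reporter induction. Rest the cells overnight and image the fusion against the nuclear marker as planned.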